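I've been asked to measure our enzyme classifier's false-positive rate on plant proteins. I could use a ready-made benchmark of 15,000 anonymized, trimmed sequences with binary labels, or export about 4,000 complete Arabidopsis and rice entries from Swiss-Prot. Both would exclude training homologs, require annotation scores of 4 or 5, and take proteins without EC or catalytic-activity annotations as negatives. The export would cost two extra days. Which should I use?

The larger set would give a narrower interval, but around what? Either way, I'd be turning "not stated" into "not so". That sweeps overlooked positives into the control group, where each one detected looks like a blunder. It's a bias, so more samples won't shrink it.

For me, the overlooked cases might be plant glycosyltransferases identified only by family. Flagging them would raise the rate, and I could wrongly report that the model transfers badly to plants. With trimmed, anonymous sequences, I'd struggle to find out.

Among microbial Swiss-Prot proteins, lacking those two annotations doesn't establish a nonenzyme even at high scores, and something like a tenth show other signs of catalysis. That comes from annotations alone, and for plants it's only a suspicion. I'll take the export, because complete entries let me check.

Before running the model, I'll grade every negative from its name, family, Gene Ontology terms and cautions. Pseudokinases, protease inhibitors and noncatalytic subunits need catching first, so that their names don't fool my rules. The grades will be enzyme, likely enzyme, uncertain and supported nonenzyme. If mislabeling contributes, positive calls should be enriched in the first two. I'll report size, mean probability and fraction flagged for each, then the nonenzyme rate with and without the uncertain group.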